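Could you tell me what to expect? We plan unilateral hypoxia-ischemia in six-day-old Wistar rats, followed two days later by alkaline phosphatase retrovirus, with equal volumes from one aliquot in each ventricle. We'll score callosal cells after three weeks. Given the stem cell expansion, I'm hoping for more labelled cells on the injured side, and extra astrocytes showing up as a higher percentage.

Unequal titre is the usual worry, but your shared aliquot settles that. I'd look instead at your baseline, which is itself exposed to the treatment. When a baseline sinks, anything divided by it rises. Irradiate one face of a mouse ear with ultraviolet B and deep pigment falls on the shaded face, for unknown reasons, so comparing faces exaggerates the tanning.

Your labelled total is that shaded face, and could make unchanged astrocyte numbers look like a gain. Expect it to be lower after injury, probably because the dividing progenitors that the virus infects are killed, although the rare stem cells expand.

Size your sampling from a pilot counted 48 hours after injection. At the endpoint, multiply the fold change in astrocyte percentage by the injured-to-contralateral ratio of labelled callosal cells. Claim extra labelled astrocytes only if the product exceeds one.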